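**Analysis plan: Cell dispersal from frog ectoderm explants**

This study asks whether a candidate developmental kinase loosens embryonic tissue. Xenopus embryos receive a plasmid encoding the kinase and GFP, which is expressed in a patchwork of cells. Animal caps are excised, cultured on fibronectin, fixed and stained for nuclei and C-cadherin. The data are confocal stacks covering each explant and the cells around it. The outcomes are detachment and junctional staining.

**Baseline.** Every comparison will use separately cultured explants from GFP-only siblings, matched for size and expressing fraction. Nonfluorescent cells within kinase explants may carry most of the response, so using them as the reference could make a dispersing kinase appear adhesive.

**Primary analysis.** Cells will be assigned a GFP status and an interior, edge or detached position. With D defined as detached divided by counted cells, we will estimate D(kinase) − D(control) first for the whole population, then for negatives and for positives. The last estimate includes influences from surrounding cells. Positive-to-negative ratios will not be used, even after scaling to controls.

**Staining.** Junctional C-cadherin will receive the same three contrasts at equivalent positions under identical acquisition settings, without normalization to negative cells.

**Replication.** Each independently injected clutch will contribute one set of differences. Variation in a pilot will determine the number of clutches.

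**Interpretation.** Negative cells may express faintly or have lost the plasmid. We will claim a neighbor effect only if labeled, uninjected cells respond differently when combined with kinase-expressing versus control cells.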